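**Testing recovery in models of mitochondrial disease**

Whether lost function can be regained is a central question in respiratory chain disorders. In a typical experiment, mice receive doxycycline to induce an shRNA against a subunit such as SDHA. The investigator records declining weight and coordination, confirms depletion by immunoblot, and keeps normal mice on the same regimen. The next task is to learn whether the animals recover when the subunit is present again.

Simply removing the inducer changes two variables. Mitochondrial ribosomes resemble bacterial ones and are inhibited by doxycycline, so an animal with little respiratory reserve may improve merely because the antibiotic is gone. Normal controls have reserve to spare and may show nothing. Consequently, a genotype × withdrawal interaction does not identify the cause of recovery.

The sounder design restores the subunit during uninterrupted treatment. An shRNA-resistant cDNA is delivered by an AAV suited to the affected tissue, at a dose previously found to approach normal expression without cardiac overload. Impaired mice are balanced for performance and randomized to this construct or empty vector. A withdrawal group provides a secondary comparison, while uninduced, drug-only and healthy vector-treated animals supply reference values. Function is followed for about twelve weeks, with tissue protein measured before, during and after recovery.

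Superiority over empty vector supports rescue by the protein. Failure may reflect missed cells, excessive expression or neurons already lost.

Heightened drug sensitivity has not been seen consistently across laboratories. Investigators should check for it by giving doxycycline to animals whose deficiency was produced without the drug.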